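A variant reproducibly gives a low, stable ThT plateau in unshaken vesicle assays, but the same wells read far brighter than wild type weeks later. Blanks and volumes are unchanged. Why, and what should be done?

Most likely the early plateau is only a pause. On DMPS, slow α-synuclein variants can stall until 200 to 300 h, then far outshine wild type. Kinetically trapped, lipid-associated aggregates may slowly convert into brighter fibrils, possibly consuming leftover monomer. ThT brightness depends on structure as well as mass, so neither reading alone shows how much has aggregated.

Run variant and wild type again from independent preparations, recording for at least 400 h and allowing 600 h, or longer if still rising. Keep the wild type plateau under 1% of the detector range so late rises do not saturate. Harvest separate wells at the plateau and weekly afterwards, since structure can change while ThT is flat. Ultracentrifuge, quantify soluble protein by SDS-PAGE, and examine the aggregates by electron microscopy and circular dichroism. Changed morphology with unchanged soluble protein supports conversion, whereas falling soluble protein indicates further growth. Start with your existing bright wells.

Keep the temperature constant, since cooling during storage can change lipid phase and trigger aggregation. Also add fresh ThT to aged aliquots of both proteins to check for dye limitation. Report each stage's midpoint and height separately.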